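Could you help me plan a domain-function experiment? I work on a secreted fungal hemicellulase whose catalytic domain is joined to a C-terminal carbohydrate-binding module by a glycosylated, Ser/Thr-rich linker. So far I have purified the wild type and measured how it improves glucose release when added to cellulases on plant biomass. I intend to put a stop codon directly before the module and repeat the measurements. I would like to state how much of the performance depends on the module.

Add a second truncation that removes the linker too. Your proposed mutant keeps a glycosylated tail, which can leave it less effective on biomass than the catalytic domain by itself. You would count that handicap as a benefit of the module and might overstate it severalfold. This is not seen consistently, and some linkers are harmless or useful, so let the extra construct settle it for your enzyme.

1. Express the wild type, your planned mutant and the linker-free domain in the same host.

2. Choose the linker-free endpoint from a homologous structure or prediction. Keep the last catalytic helix and a few further residues, stopping before the Ser/Thr run. Cutting even slightly into the domain can lower its melting temperature by several degrees.

3. Obtain melting curves for all three and hydrolyze well below the lowest midpoint. Restore some residues if the shortest protein is unstable in the assay.

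4. Compare molar activities on the isolated polysaccharide and on biomass. Keep all three proteins in the experiment however healthy they look. A linker-bearing mutant can be stable and excellent on a model substrate while doing badly on real material.

5. Add each to a constant cellulase background, by moles, covering at least two orders of magnitude and sampling densely at the bottom. Use your intended solids loading, since high solids can diminish the module's advantage.

6. Interpolate the doses giving equal glucose at one time point. Use several targets and calculate confidence intervals, because flat curves give unreliable ratios.

7. Divide the linker-free dose by the wild-type dose for the net benefit of module plus linker. Divide the linker-bearing dose by the linker-free dose for the tail's effect. Your original design would have returned only their product.

If the tail's ratio is about one, the controls agree. If it is clearly higher, put the net benefit first and show both. Neither is a pure module effect, since freeing a linker's end may change its behavior.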